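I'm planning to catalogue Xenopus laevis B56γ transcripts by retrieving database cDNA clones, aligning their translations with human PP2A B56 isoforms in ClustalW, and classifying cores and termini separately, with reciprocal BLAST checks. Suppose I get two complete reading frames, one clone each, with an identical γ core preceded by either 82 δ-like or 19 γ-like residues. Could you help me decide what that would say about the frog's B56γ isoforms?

With one clone each, we should ask what we'd see if no mixed transcript existed. Library construction can join unrelated cDNAs, but a random join would rarely link two B56 sequences, in frame, just where the terminus meets the core. Template switching between related messages is more plausible, but it favours similar sequence, so we'd expect a crossover within the conserved core and a stretch of δ core after the δ-like terminus. Instead we have an intact γ core, identical in both clones, as alternative first exons would produce.

Could we be looking at the two gene copies of allotetraploid X. laevis? Those usually differ by scattered substitutions, which wouldn't explain wholly different termini on identical cores. And because γ and δ are close paralogues, a δ-like exon could simply be ancestral to the γ gene.

So our best reading is that the frog has at least two B56γ isoforms, most likely from alternative promoters or splicing of one gene, one with a short γ-like terminus and one with a longer δ-like terminus. Mapping both ends to the γ locus, or RT-PCR across the junction, would confirm it. The clones don't tell us abundance, timing or function.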